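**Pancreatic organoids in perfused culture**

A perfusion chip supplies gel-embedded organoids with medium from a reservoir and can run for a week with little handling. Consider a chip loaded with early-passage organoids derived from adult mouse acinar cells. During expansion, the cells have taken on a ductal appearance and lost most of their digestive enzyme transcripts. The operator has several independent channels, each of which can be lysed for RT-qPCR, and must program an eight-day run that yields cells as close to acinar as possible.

The run requires two media, with a switch on day 4. A single reservoir holding every differentiation factor is convenient, but the cells' needs change. Dexamethasone and the IGF1R inhibitor picropodophyllin launch the acinar program in duct-like cells, then restrain enzyme expression once that program is under way. The reason for this reversal is unknown.

First, prepare the maturation medium, which contains no EGF. It consists of Advanced DMEM/F12 with B-27, HEPES and GlutaMAX, N-acetylcysteine and nicotinamide (1 mM each), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each).

Second, make the induction medium by adding dexamethasone (10 µM) and picropodophyllin (0.2 µM) to a portion of it. Perfuse this from day 0, renewing it on day 2.

Third, on day 4, fit a clean reservoir of maturation medium and flush the lines and chambers to waste. This is the decisive operation, because topping up a recirculating loop leaves both drugs in contact with the cells. Silicone parts can also absorb small molecules and release them later, so low-absorption materials are preferable. Renew the medium on day 6 and harvest on day 8.

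Fourth, include channels that receive only maturation medium and channels that receive only induction medium, sampling all conditions on days 0, 4 and 8. Raised Fkbp5, Tsc22d3 and Sgk1 on day 4 confirm that the steroid reached the cells.

Finally, rank the conditions by Amylase and Cpa1. The gain from switching is 2^(ΔCt unswitched − ΔCt switched), each ΔCt being the target Ct less the reference Ct. Channels left on induction medium also lose Krt19 and Mki67, so those genes cannot certify maturation.

The timing derives from limited work in static culture and should be verified on the device with independent isolations. Restoration is incomplete and diminishes with passage.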